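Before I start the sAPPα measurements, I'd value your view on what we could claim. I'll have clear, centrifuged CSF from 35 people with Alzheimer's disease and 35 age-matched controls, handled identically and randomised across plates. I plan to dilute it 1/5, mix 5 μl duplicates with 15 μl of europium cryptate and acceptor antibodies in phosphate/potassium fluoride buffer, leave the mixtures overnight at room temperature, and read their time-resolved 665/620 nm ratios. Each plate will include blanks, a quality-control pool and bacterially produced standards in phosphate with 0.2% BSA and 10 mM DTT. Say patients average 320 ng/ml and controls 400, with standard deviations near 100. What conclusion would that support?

The obvious reading is that CSF sAPPα is about 20% lower in your patients. With 35 per group and standard deviations near 100, the standard error of the difference is about 24 ng/ml. Your 80 ng/ml gap then gives t of about 3.3, p between 0.001 and 0.002, and a 95% confidence interval of roughly 32–128 ng/ml.

To undo that, something would have to act differently on patient and control samples. Identical handling and randomisation cover storage and plate effects, while dilution, delayed reading and the 665/620 ratio leave little room for optical differences between clear fluids.

The DTT does make me pause, since it can reduce the disulfides in antibodies. If the working standards contain 10 mM, their wells will sit overnight at 2.5 mM while the CSF wells have none. That might weaken the standards' signal and inflate the concentrations you calculate. Bacterial protein in buffer may also be recognised somewhat differently from the native protein in CSF. But could either create your gap? Both groups are read against the same curve, so a calibration error cannot make equal signals look different or reverse their order. A proportional error would leave even the 20% unchanged, and a change in curve shape could alter its size somewhat. This would chiefly matter if you wanted to compare your absolute values with another assay's.

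As for how far the claim reaches, a shift of 0.8 standard deviations leaves plenty of overlap. About one patient in five would lie above the control mean, so it would classify individuals poorly, and a single comparison won't tell you whether the fall contributes to the disease.

The straightforward reading holds: you could report that mean CSF sAPPα, as measured by this assay, is about 20% lower in your Alzheimer's group than in age-matched controls.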